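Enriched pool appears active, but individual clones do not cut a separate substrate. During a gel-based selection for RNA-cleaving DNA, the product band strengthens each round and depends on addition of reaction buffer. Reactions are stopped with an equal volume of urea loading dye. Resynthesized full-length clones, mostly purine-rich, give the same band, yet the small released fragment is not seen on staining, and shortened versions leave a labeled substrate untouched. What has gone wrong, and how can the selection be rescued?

You have most likely selected sequences that fold and shift on the gel without cleaving. Purine-rich sequences, if rich in G, can form compact structures, probably quadruplexes, that survive urea when reaction salts are carried into the dye. Uncut molecules then run at the product position and are recovered each round.

Using your original workup, test a full-length clone beside a version with the cleavage-site ribonucleotide replaced by DNA, with an alkali-cleaved sample as the product marker. If the all-DNA version gives the band, it isn't RNA cleavage. Also isolate the band, desalt it, heat it in formamide and rerun it immediately, since a conformer should return to full length. The missing fragment alone is weak evidence because short oligos stain poorly. If an end label or mass spectrum confirms cleavage, your truncations probably removed essential sequence, so restore the flanks.

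To rescue the selection, restart from an early round or fresh library. Stop with a twofold excess of EDTA over divalent metals, ethanol precipitate, and wash with 70% ethanol. Dissolve in salt-free dye containing EDTA and 7 M urea or at least 90% formamide, heat at 90 °C for 5 minutes, and load immediately on a gel near 50 °C. Leftover salt allows refolding within minutes of cooling, and a warm gel alone may not melt the fold. Don't rely on replacing potassium, since sodium and even lithium can support folding. Purify full-length material under identical conditions before each reaction.

If the artifact returns, alternate gel rounds with release from streptavidin beads, which doesn't reward mobility. Check an all-DNA version of the pool every few rounds.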